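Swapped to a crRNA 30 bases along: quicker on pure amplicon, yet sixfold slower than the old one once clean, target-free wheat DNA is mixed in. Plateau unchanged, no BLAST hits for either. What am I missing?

Most likely the new guide is being held up on partial matches in the wheat DNA. Assuming this is Cas12a, a PAM plus a matching seed can hold the RNP for a while without switching on reporter cleavage. BLAST misses matches that short, and wheat is about 85% repeats, so one unlucky seed can have an enormous number of decoys. Less RNP is free to search, but the reporter still runs out eventually, hence the unchanged plateau. Speed on pure amplicon tells you little about this.

Even with equal numbers of decoys, guides can be slowed by severalfold different amounts, probably because some linger longer at each. Compare the first eight spacer bases next to the PAM. Seeds rich in purines and low in GC tend to suffer least, and pyrimidine-rich ones, especially U-rich, most. This is a rough rule for AsCas12a and may not hold for other orthologs or in wheat.

The quickest experiment is to run both guides on fixed amplicon with no wheat DNA, your usual amount, and a fifth and a twenty-fifth of it. Include the same mass of unrelated DNA, such as lambda. If only wheat gives the large, dose-dependent slowdown, suspect decoys in its repeats. If lambda does it too, suspect the seed's composition, or that the new guide forms less active RNP. To check the latter, preassemble it for 15 minutes at room temperature with a twofold excess of crRNA. A carried-over inhibitor is unlikely, since it should hit both guides.

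Also search the wheat assembly directly for TTTV followed by the first 8 to 12 spacer bases, on both strands, and compare counts between guides. Use an exact pattern search on unmasked sequence, because masking hides the very repeats you are looking for.

In practice, I would go back to the old guide. If you need the new site, use less wheat DNA or try two to four times the RNP, watching the blanks. If you amplify first, diluting the product tenfold before detection may be enough, as amplicon is usually in large excess. Otherwise, pick two or three guides at other PAMs with five or more purines in those eight bases, mostly A, and few U. Use the counts to avoid abundant repeats, and rank the guides by time to half plateau in your highest realistic wheat DNA load.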